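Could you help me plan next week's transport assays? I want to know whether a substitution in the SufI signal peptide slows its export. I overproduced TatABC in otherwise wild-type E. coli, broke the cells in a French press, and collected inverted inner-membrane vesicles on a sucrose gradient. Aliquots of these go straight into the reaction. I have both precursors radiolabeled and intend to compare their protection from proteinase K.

Your preparation is suitable as it stands. Tat assays need the glycolipid MPIase added back when vesicles are rebuilt from detergent extracts or purified subunits, because too little ends up in the new bilayer. Your French-press vesicles were never solubilized and retain their own supply, so use the ordinary assay.

1. Divide one vesicle batch equally between the normal and substituted precursors, saving an input sample of each.
2. Incubate at 37°C with 1 mM ATP, 1 mM MgSO4 and an ATP-regenerating system. Sample at several times up to 45 minutes, since an endpoint could hide a slower rate.
3. Stop transport in each sample with a protonophore, digest with 0.5 mg/mL proteinase K for 20 minutes at 25°C, and precipitate with trichloroacetic acid.
4. Sum the protected mature and precursor bands, divide by loading-corrected input, and compare the early slopes.

For negative controls, use a twin-lysine precursor, a reaction given protonophore from the start, and a digest containing detergent. If those are clean, a reproducibly shallower slope means that your substitution slows transport.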